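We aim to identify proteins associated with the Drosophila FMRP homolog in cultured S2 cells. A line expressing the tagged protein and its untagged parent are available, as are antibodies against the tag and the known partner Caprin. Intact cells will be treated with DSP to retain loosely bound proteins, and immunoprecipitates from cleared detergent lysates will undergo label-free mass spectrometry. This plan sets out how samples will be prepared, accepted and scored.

**Rationale.** The provisional DSP dose will be 10 µM, about a hundredth of the conventional amount. Mammalian FMRP can become insoluble at 0.5–1 mM while remaining extractable at 1–10 µM, probably because heavy crosslinking joins RNA-protein assemblies together. A short twofold series, even one reaching 50 µM, could therefore contain no usable condition. Transfer to flies is plausible but unverified, so a pilot will decide.

**Pilot.** Fresh DSP will be dissolved at 10 mM (4.04 mg/mL) in dry DMSO and used to make 100× stocks. Washed cells in PBS will receive 0, 0.5, 1, 5, 10, 25, 50 or 100 µM for 30 minutes at room temperature, followed by a 15-minute quench with 20 mM Tris, pH 7.5. Cell density and treatment volume will be fixed throughout the project. Lysis will use 25 mM Tris, pH 7.4, 150 mM NaCl, 1 mM EDTA, 1% NP-40 and 5% glycerol. Both fractions from the clearing spin will be retained.

**Decision rule.** Equal cell equivalents will be blotted under reducing conditions. For bait and Caprin separately, we will plot R = pellet signal / soluble signal against dose. We will select the highest dose before either R clearly exceeds its zero-DSP value. A rise at 0.5 µM will require extending the series downward.

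**Acceptance.** Because solubility alone does not establish crosslinking, we will examine non-reducing gels for larger species and compare Caprin recovery against an uncrosslinked immunoprecipitation. We will not assume that DSP helps. Samples will proceed to mass spectrometry only after bait enrichment is confirmed.

**Scoring.** At least three replicates will be scored against identically crosslinked parental cells. Enriched proteins will be reported as associated with the bait, since their connection may be indirect or run through RNA. The pilot will be repeated if the construct, its expression level or the lysis buffer changes.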